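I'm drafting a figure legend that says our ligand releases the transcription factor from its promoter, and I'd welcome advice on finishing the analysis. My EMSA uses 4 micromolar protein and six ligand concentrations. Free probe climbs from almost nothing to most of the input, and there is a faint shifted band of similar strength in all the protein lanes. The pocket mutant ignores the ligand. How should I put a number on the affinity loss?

Your shifted band stays constant while free probe climbs, so the DNA is coming from somewhere else. The ligand may be preventing nonspecific precipitation. That would also require an intact pocket, so hold the legend despite the mutant result.

First, rescan with the wells included. Express free probe, complex, well signal, and smear as fractions of the DNA-only lane total, and subtract their sum from one to find what is missing. If ligand mainly shrinks the well or missing share, suspect solubilization.

Next, see whether length-matched unrelated DNA also vanishes as you add protein. Spin both proteins with and without DNA and ligand, checking for pellets and lost supernatant signal.

Get your number from full thermophoresis titrations of cleared samples containing buffer, saturating ligand, or a nonbinding analogue. Heavy losses on spinning invalidate your concentrations, so reduce protein or adjust salt or detergent if that happens. Report Kd with ligand over Kd without, and write "release" only if the increase clearly exceeds both replicate scatter and the analogue's effect.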